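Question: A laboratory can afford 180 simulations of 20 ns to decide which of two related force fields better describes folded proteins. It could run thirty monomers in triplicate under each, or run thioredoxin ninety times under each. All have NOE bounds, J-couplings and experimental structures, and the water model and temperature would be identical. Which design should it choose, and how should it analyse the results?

Model answer: The second design draws every repeat from a single subject. Repetition then shrinks the error bar without touching whatever is peculiar to that subject. In vaccine work, antibody potency can differ between rabbit cohorts given an identical vaccine, for unknown reasons, and no amount of re-assaying one cohort would reveal it.

Thioredoxin is effectively one cohort. Ninety runs could establish a tiny advantage that reverses in the next protein, so the laboratory should choose thirty monomers.

For each protein and force field, it should pool the three runs before calculating violations, because NOEs are ensemble averages. Large violations clustered on one residue should prompt an assignment check, with any correction applied to both force fields and both versions reported. It should also score J-couplings, hydrogen bonds and compactness. Each metric needs a mixed-effects model with force field fixed and protein random, plus nested replicates for per-run scores. A ranking should be claimed only if the metrics agree and it survives omitting each protein in turn.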